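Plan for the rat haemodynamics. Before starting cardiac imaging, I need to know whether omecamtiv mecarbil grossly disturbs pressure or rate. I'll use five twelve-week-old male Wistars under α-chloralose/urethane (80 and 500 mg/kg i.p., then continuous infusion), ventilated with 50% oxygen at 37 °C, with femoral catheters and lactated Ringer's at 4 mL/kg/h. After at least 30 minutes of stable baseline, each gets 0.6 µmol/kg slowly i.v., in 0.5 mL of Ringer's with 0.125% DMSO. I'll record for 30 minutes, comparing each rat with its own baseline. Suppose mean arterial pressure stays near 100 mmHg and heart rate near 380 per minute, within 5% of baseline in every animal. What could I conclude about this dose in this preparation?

Let's start with what the catheter senses. Mean pressure reflects cardiac output multiplied by vascular resistance, while pulse rate reflects the sinus node under autonomic control. Omecamtiv acts on cardiac myosin to lengthen ejection, so stroke volume could change with little movement in either reading. At excessive exposure, prolonged systole compromises filling and pressure can fall, which is the sort of disturbance we want to exclude.

Could the vehicle create or hide such a change? We are giving 0.125% of 0.5 mL, or about 0.6 µL of DMSO. For a rat of roughly 350 g, that is about 2 mg/kg, whereas appreciable cardiovascular effects generally need something like a hundred times more. The fluid itself is roughly 2% of blood volume, given slowly. To conceal a gross drug effect, either would have to produce an equally large, opposite response with the same time course in every rat, which is implausible at these amounts.

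Now suppose the drug did nothing at all. We would see the same flat traces, so they cannot show that this modest dose, about 0.24 mg/kg, has engaged cardiac myosin. Reflexes, which are relatively well preserved under chloralose/urethane, could also buffer a small change in output. Neither point undermines our question, because we are asking whether pressure and rate stay steady in this preparation, and we measure both directly.

We could therefore conclude that 0.6 µmol/kg, given slowly i.v., does not grossly disturb mean arterial pressure or heart rate over 30 minutes in these anaesthetised, ventilated male Wistars. That supports going ahead with imaging at the same dose, under the same anaesthesia and within that window. The imaging can then tell us whether ejection time or stroke volume changes.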